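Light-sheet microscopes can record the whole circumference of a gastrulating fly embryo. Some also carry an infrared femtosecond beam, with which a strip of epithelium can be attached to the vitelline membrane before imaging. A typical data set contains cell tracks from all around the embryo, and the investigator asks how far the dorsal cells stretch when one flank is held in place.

These tracks arise as the invaginating mesoderm pulls against a bond whose durability was set by focal depth. Exposure where epithelium meets membrane holds throughout invagination. Exposure 2–5 μm inside the cells resists briefly, then gives way, so later tracks reflect largely freed tissue. Therefore calibrate the beam for your optics, aim at the interface, and refocus along its curve. Both kinds of strip look motionless before the flanks begin moving. Because this guidance rests on experience rather than measured holding times, confirm attachment to the end of invagination in every recording.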